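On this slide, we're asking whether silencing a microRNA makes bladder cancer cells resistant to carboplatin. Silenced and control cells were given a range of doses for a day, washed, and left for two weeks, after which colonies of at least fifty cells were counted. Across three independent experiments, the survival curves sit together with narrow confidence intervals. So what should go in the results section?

You would be right to hesitate if these were protein stains taken at 72 hours. Carboplatin can kill slowly, so doomed cells may still register and obscure resistance, and you would want a longer assay. But look at what was counted: colonies, two weeks after washout. Each founder had to divide repeatedly, which a permanently arrested cell cannot do. We can therefore read these curves as usual. Correct for each line's untreated plating efficiency, compare surviving fractions, and write that silencing had no detectable effect on clonogenic survival after a one-day exposure.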